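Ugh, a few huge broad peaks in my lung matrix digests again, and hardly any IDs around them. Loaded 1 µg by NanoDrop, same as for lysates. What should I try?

You're probably overloading with collagen peptides. Collagen and elastin have almost no tryptophan and little tyrosine, so A280 badly underestimates matrix digests.

1. Inject fivefold and tenfold dilutions after a blank. Sharper peaks and more IDs confirm overload. For future loads, use A205 or a peptide assay after desalting, and aim for 200 to 500 ng.

2. Look at the spectra under the peaks. Ladders spaced by 44 Da mean PEG or Triton, which C18 won't remove. Clean up by SCX, and wash the next pellets more thoroughly.

3. Search with variable hydroxyproline, allowing up to five modifications per peptide, since many collagen spectra otherwise go unassigned.

If collagen still swamps everything at a sensible load, split the digest into six to eight high-pH reversed-phase fractions.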